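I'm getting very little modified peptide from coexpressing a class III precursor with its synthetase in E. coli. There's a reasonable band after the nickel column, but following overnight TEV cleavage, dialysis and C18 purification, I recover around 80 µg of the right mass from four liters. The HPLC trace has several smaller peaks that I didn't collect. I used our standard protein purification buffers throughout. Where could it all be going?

My first suspect is dialysis, because a cleaved precursor can pass through or stick to standard protein membranes. In order, I'd consider:

1. The peptide is lost during dialysis. Even a 3.5 kDa cutoff can be risky. Skip this step, acidify the digest and load it directly onto C18.
2. It precipitates or adsorbs after cleavage. Use low-binding tubes, shorten cleavage to three hours, and extract any pellet with 6 M guanidinium chloride.
3. It's spread across those smaller peaks. Collect them and look for 18 Da steps, +80 Da phosphorylated intermediates and truncations. Incomplete modification calls for more synthetase or longer expression at 18 °C.
4. The band overstates your yield. A 4 kDa peptide is under a tenth of an MBP fusion, for example, and incomplete cleavage lowers recovery further. If uncut material remains, remove imidazole first and use 1:20 TEV by mass.

To distinguish these, repeat with one liter and compare equivalent fractions by LC-MS and Tricine gel after nickel, cleavage and dialysis, including pellets and the C18 flowthrough. Send half the digest straight to C18 to test dialysis directly.

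If little peptide is there from the start, extract the cells in 6 M guanidinium chloride and run the nickel column denaturing, since modified precursors often sit in the pellet. Desalt before adding TEV.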